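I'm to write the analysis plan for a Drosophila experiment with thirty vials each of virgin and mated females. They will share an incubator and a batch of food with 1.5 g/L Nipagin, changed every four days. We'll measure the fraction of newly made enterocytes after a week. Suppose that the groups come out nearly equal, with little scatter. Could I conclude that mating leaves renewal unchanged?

That reading assumes that the untreated group is at rest, although being untreated also gives it different living conditions. Two groups can agree because each is being pushed by something different. Replication won't expose this if the unwanted push reaches most of the controls.

My virgins will live without larvae, which probably curb microbial growth by working the food. Their vials can become slimy at this preservative dose, and microbial stress can drive stem cells about as hard as mating does. I could end up dismissing a real effect with great precision.

Before believing that null, I'd have to exclude slime raising the virgin baseline. We should log every surface at transfer, and I'll look at absolute values before ratios. Full renewal normally takes roughly four weeks, so extensive replacement in virgins after one would suggest stress.

Given film or high virgin values, I'd repeat both groups on the original food and on 3 g/L Nipagin, with solvent matched, checking that the higher dose keeps surfaces clean and spares survival and laying. If virgin renewal drops and a gap opens, husbandry probably explained the null. I'll claim no appreciable effect only with clean, quiet virgins and a confidence interval, calculated across vials, that excludes a meaningful change.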